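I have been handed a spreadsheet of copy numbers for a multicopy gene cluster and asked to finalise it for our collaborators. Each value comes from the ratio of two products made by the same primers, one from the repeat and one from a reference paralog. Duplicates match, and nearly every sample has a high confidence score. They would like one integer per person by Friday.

What do those scores actually tell me? They measure how well a ratio fits an integer. If one of someone's five copies has a variant that stops a primer working, I get a beautiful four, and the duplicate gives four for the same reason. Rerunning the plate would teach me nothing about this. I should check whether the target is a pseudogene, since that makes such variants more likely.

I need evidence from other positions in the repeat. I will request multiplex ligation-dependent probe amplification, including the high-scoring samples, and subtract its counts from ours. A group sitting at minus one would suggest dropout. Averaging would blur that clue, so I will clone and sequence the primer sites in those samples first. I cannot borrow an error rate, because it depends on the primers and the population.

For Friday, I will leave the integers unchanged and label them "copies detected by one assay". My note will say that they are unconfirmed, and that a four means probably four, possibly five.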